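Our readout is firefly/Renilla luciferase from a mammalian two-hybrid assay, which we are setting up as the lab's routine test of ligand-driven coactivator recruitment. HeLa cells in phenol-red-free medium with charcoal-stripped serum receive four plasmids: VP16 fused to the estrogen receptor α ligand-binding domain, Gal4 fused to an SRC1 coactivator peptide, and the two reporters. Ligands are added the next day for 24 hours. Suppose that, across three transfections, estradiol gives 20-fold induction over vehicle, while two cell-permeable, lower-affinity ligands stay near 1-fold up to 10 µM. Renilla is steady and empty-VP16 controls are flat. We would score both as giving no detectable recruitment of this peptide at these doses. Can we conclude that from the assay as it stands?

The 20-fold response to estradiol tells us that both fusions and the reporter work, so a false negative would need something that hides these two ligands in particular. Let's start with the medium. Stripped serum still contains albumin, which can bind hydrophobic compounds, and the cells have 24 hours to metabolize them. Either could lower the free concentration. That would matter if we were claiming that the receptor was saturated, but our claim concerns the doses added.

Could leftover estrogen be raising the baseline and masking a weak response? With stripped serum, no phenol red and that much room for induction, the system is clearly far from its ceiling.

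Then there's VP16, which makes the receptor fusion a strong activator that can soak up transcription machinery, while the ligand-binding domain also binds endogenous coactivators that compete with our peptide. But estradiol faces both effects and still works well. A ligand could also change the fusion's stability, or occupy it in a shape that excludes the peptide. Those would be explanations for undetectable recruitment, and our score doesn't choose among them.

The luciferase deserves a thought, because small molecules can inhibit firefly while sparing Renilla, so steady Renilla mainly reassures us about toxicity and normalization. An inhibitor, though, should pull down the basal firefly signal, and the empty-VP16 controls are flat. It would also have to cancel real induction almost exactly across the doses, for both compounds, to leave us near 1-fold. That's implausible.

Finally, one SRC1 peptide can't speak for other coactivators, and a very weak interaction could fall below detection, but the proposed wording already allows for both.

So yes, with those results I'd score both ligands as giving no detectable recruitment of this peptide up to 10 µM, and use the assay as it stands.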